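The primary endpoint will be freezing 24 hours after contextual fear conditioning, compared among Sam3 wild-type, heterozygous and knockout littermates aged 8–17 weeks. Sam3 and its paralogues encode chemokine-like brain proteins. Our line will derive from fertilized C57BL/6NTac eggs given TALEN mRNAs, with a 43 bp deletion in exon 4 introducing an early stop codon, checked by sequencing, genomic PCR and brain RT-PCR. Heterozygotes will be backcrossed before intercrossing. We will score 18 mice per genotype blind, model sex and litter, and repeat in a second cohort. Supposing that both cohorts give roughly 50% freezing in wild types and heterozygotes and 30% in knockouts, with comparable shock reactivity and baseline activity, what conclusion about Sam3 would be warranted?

A fall from about 50% to 30% freezing in two cohorts will be read as impaired contextual fear memory caused by loss of Sam3. Comparable shock reactivity and baseline activity argue against the knockouts feeling the shock less or simply moving more, while littermate comparisons and backcrossing make background or off-target mutations unlikely causes.

Because the gene is absent from conception, its paralogues might be upregulated. Such compensation would be expected to shrink the deficit, which would matter chiefly if we found no difference. To create the deficit, a paralogue would have to change enough to impair freezing itself. Nothing here points to that, and it would still be a consequence of losing Sam3. Any compensation that does occur is evidently insufficient to restore normal behaviour.

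We will therefore conclude that Sam3 is required for normal contextual fear memory as measured at 24 hours, and that one functional copy is sufficient in this assay. This conclusion holds whether the gene acts during development or at the time of learning.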